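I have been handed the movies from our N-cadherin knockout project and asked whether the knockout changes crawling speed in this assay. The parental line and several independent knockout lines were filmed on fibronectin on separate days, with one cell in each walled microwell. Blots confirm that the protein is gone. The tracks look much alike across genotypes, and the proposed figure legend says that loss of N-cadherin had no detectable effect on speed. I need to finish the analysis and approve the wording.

These tracks arise from a cell gripping fibronectin, pulling itself forward and releasing its rear, so each one reports how that cell handles its substrate.

I would hesitate over a normal-looking adhesion knockout if the readout were neighbor exchange. There, junctions compete, and removing a protein from every cell can leave their relative strengths intact. I would then need mosaics, scored by which rearranging and surrounding cells were mutant. But each of these cells is alone in its well. It has no junctions with other cells and no neighbor to differ from, so the plain comparison of knockout and parental cells answers the question.

I will calculate speed as path length divided by elapsed time, using the same frame interval throughout and excluding cells that divide or die. Then I will average by line and day and report the difference between genotypes with its confidence interval. If that interval excludes a change we would care about, I will approve the legend as a statement about isolated cells on fibronectin.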